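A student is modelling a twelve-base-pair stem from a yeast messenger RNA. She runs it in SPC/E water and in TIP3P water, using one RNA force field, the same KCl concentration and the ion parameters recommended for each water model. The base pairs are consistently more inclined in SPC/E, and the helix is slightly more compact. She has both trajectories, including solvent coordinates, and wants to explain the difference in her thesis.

The usual approach is to map minor-groove water bridges and correlate them with inclination. Its flaw is that the ions changed along with the water, and no such correlation can separate the two. In a common parameter family, the K⁺ paired with SPC/E has a smaller radius and a deeper well. It binds more in the major groove and at phosphates, plausibly compacting the helix by screening backbone repulsion. Equal salt concentration therefore does not mean equal binding, and the ions are the likely main cause.

The essential step is to exchange the ion parameters between the waters.

1. Simulate all four combinations of water and ion set. The mismatched pairs serve only as diagnostic controls.
2. Match box size and ion numbers, since both affect binding.
3. Average inclination without the two terminal pairs at each end. Avoid end-to-end distance, which fraying distorts. Start with about a microsecond per run, and measure the spread between replicates.
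4. Write I(w,p) for inclination in water w with ion set p, where A denotes SPC/E and B denotes TIP3P. The average ion effect is [I(A,A) − I(A,B) + I(B,A) − I(B,B)]/2. Subtract it from I(A,A) − I(B,B) to obtain the average water effect. If the swap has different effects in the two waters, beyond noise, report a water–ion interaction.
5. Count cations by distance to the nearest RNA atom, placing cutoffs at the distribution's minima, near 3.5 and 6.3 Å. Check whether binding and inclination both follow the ion set.

Adding salt is no substitute, because inclination can level off with concentration while still depending on ion parameters.

Expect the ions to explain half or more of the gap, with water also contributing. The evidence for that share is thin, so the student should rely on her own swaps. They will not reveal which setup is more realistic, and the expectation should not be extended to divalent ions or folded RNAs.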